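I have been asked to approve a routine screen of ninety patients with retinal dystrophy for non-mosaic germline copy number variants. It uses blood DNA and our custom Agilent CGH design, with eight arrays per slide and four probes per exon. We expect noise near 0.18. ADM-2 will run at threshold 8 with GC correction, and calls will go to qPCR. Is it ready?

I notice that everything accepted gets a second test, while nothing rejected does. If the first gate favours big examples, small ones will disappear without leaving any sign of trouble. Synapse counting has this weakness: insisting on the marker protein gephyrin drops real connections, disproportionately those with small terminals.

What would my smallest case score? ADM-2 gives roughly amplitude times the square root of probe count, divided by noise. A single-exon duplication gets 0.58 × 2 / 0.18, or about 6.4. An artifact drifting at 0.32 over fifty probes gets over 12. So threshold 8 rejects the variant and keeps the artifact. We could lose half our true calls, gain little precision, and give carriers negative reports.

I will send the plan back with these changes. We call at 6 with Fuzzy Zero off, retaining intervals of at least two probes with absolute mean log2 ratios above 0.3. A third of the probes, or two in a three-probe call, must then reach +0.5 or −0.8. Two of us will read every profile, uncalled targets included, before qPCR. I will also add known single-exon variants as controls, since large ones would pass any setting.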